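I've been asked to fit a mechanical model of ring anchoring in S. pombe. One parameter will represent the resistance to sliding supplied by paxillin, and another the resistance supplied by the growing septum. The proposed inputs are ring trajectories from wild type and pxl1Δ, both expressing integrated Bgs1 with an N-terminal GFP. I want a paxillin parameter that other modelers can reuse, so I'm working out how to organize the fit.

Most people would fit the wild type, switch off the paxillin term, and tune its value until the mutant tracks match. But GFP-Bgs1 partially rescues sliding and septation in pxl1Δ. My fit would absorb that rescue, and I'd expect the paxillin term to come out too low even though both strains share the fusion.

I also shouldn't correct for it by adding extra Bgs1 activity. That would be justified only if the tag really made the enzyme more active, rather than the rescue coming from stability, expression or strain background. Rings stop sliding once the septum is visible, and if the primary septum helps anchor them, which is the likely reading, my septum term has a physical basis.

I'll request tracks from both genotypes with untagged Bgs1, for instance Rlc1-RFP and GFP-Atb2 movies taken at three-minute intervals. I'll check that the fitted mutant puts approximately a third of its septa more than 10% of cell length from the middle. The tagged tracks get their own labeled fit, and I'll publish the parameter from the untagged set.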